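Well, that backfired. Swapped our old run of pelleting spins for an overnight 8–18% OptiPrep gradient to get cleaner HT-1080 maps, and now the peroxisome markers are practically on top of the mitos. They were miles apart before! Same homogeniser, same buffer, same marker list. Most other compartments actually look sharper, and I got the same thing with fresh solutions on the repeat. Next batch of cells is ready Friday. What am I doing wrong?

Probably nothing. Peroxisomes and mitochondria can run close together on 8 to 18% iodixanol even when other compartments sharpen. The gradient sorts by density, whereas your old spins probably separated them by size: sedimentation rate scales with diameter squared, and mitochondria tend to be larger. The surest fix is to bring back some pelleting. How well iodixanol separates this pair varies between labs and preparations, so check it in your cells.

Look at the full profiles and later principal components in your existing data, which may still distinguish them, and at where the shared peak sits. If it is in the last fractions or the pellet, the gradient may be too light, since 18% iodixanol in sucrose buffer is only about 1.12 g/ml. Peroxisomes can band below mitochondria in denser gradients, as with prefractionated liver, though HT-1080 may differ. Try 8 to 35% over a small 50% cushion, keeping your current spin and matching the buffer throughout. Collect around 20 fractions, with smaller ones through the lower half, so that you keep the sharper light end without pooling nearby dense peaks.

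If they instead share a band well above the bottom, their densities probably really do overlap in these cells, and a denser gradient is unlikely to help. Check a few fractions with a refractometer to confirm that the gradient formed as intended.

For Friday, I'd split the post-nuclear supernatant, putting part through your old spins and the rest on the gradient, extended only if the peak was at the bottom. Blot for catalase, PEX14 and a mitochondrial marker such as TOM20 before committing to MS. Include the top fractions and any pellet, as catalase at the top reveals leakage and PEX14 will still show where the membranes went. If you have spare cells beforehand, pilot the gradient on those.

If an extended range separates them, switch to it. Otherwise, keep the 8 to 18% gradient and add the two or three pellets that best distinguished mitochondria from peroxisomes, prepared from a parallel aliquot. Normalise each set separately and join the profiles for classification. You can try that today with your old and new datasets, provided the cells were grown under the same conditions, and it may already give you your best map.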